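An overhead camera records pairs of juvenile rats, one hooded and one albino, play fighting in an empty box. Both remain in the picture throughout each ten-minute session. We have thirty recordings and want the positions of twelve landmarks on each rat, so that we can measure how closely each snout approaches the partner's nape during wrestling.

Consider how a coordinate reaches the output of multi-animal DeepLabcut. A point must be detected, assigned to a body, and linked to a track. Its chance of surviving is therefore

P(detected) × P(assembled, given detected) × P(linked, given both).

Wrestling interleaves the bodies and lowers the last two factors, so even a detected snout can vanish or change owner. Extra labels do little to resolve that ambiguity.

But these recordings always contain the same two coat types. "The albino's snout" is thus something a detector can learn directly, making assembly and linking unnecessary.

It follows that we should set `multianimal=False` and define 2 × 12 = 24 parts, including `albino_snout` and `hooded_snout`. We connect parts only within a rat and label both rats in every training frame, favoring wrestling bouts.

It also follows that hidden points get guessed, sometimes badly. Since experience comes mainly from mice, we test both modes on held-out wrestling frames. We divide correctly placed and identified points by all ground-truth points, so omissions count as failures.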